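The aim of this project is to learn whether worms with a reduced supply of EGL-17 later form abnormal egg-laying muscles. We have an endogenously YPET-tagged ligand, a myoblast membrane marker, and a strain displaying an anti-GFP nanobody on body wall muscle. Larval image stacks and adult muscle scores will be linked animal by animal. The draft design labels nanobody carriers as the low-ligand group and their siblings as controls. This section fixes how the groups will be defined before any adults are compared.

Genotype alone will not define low supply, because a nanobody effective against other ligands can miss EGL-17::YPET. We will instead express its receptor, EGL-15(5A), in body wall muscle. Adult comparisons will proceed only after two larval checks. Muscles near the source must accumulate ligand only in carriers, and correctly positioned myoblasts must contain less ligand than stage-matched controls by a Mann–Whitney test. We expect roughly half the myoblasts to arrive normally despite depletion, so we will record position separately. Adult effects cannot be inferred from these larval checks and need their own scoring.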